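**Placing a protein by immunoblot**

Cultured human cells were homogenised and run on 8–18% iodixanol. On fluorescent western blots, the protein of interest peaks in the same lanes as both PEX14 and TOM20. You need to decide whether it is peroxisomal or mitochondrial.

The usual response is to cut thinner fractions, but that hardly helps when densities are similar. Stepped pelleting can distinguish these organelles, probably by size. Lyse gently, clear at 200 × g, and collect nine pellets at forces rising to 120,000 × g, plus the supernatant. Blot equal proportions and compare distributions normalised to their totals. Peroxisome/endoplasmic reticulum, reticulum/plasma membrane and lysosome/mitochondrion remain difficult.

Verify with your markers, because support comes from one line and laboratories differ. Pre-pelleted mouse liver separates well on denser iodixanol, with peroxisomes banding lower.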